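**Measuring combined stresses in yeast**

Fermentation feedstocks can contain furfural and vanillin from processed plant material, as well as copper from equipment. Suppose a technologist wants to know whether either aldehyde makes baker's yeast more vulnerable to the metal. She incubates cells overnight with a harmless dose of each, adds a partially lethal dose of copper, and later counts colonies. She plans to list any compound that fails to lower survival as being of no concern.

One schedule cannot clear a compound. In *Mycobacterium tuberculosis*, para-hydroxybenzaldehyde increases copper killing when given a day early, whereas methylglyoxal does so when given with copper. Swap their schedules and each appears protective. Whether yeast behaves similarly needs testing.

Run pretreatment and simultaneous addition side by side, each with time-matched controls. At several copper doses, calculate from the counts:

I = log10(combination / aldehyde only) − log10(copper only / untreated).

Negative values mean sensitization and positive values mean protection. Confirm the sign independently, and report each result with its schedule.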